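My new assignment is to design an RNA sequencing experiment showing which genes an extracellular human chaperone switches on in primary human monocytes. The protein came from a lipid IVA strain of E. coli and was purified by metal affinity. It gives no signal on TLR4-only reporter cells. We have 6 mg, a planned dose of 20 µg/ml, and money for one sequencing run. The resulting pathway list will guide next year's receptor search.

I should treat the chaperone with polymyxin B resin before stimulating any monocytes. A silent TLR4 reporter leaves room for other bacterial stimulants, probably lipoproteins, whose inflammatory signature would send us hunting the wrong receptor. Extra replicates would only reproduce it.

I'll dialyze into phosphate-buffered 150 mM NaCl at pH 7.4, set the concentration to 1 mg/ml, and hold some back. Each milligram gets 200 µl of resin, washed twice in endotoxin-free PBS, for 8 hours of mixing at room temperature. Support for this recipe is thin, so a small stability and recovery test comes first. Afterward I'll remove the beads, sterile-filter and requantify.

Sequencing waits until 20 µg/ml looks like buffer on THP-1 NF-κB reporters carrying extra TLR4, MD2 and CD14. Plain THP-1 reporters could falsely reassure me even with a strong lipopeptide control, probably because they have less CD14. I'll titrate untreated protein alongside at equal concentrations so that losses cannot mimic cleanup.

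Since traces may remain, an identically processed empty-vector preparation gets its own sequencing arm.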